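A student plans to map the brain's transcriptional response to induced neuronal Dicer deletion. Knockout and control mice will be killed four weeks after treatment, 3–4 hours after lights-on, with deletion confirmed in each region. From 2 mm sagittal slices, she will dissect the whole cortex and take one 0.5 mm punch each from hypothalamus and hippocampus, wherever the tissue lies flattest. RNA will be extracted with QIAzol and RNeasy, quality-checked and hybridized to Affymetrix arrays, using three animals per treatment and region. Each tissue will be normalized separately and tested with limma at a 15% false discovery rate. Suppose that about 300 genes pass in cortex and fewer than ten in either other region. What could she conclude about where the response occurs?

It helps to trace the RNA from the brain to the gene list. The cortical sample contains the whole structure, so each mouse contributes nearly the same mixture of cells. A 0.5 mm punch through a 2 mm slice holds only about 0.4 cubic millimetres and leaves most of its region behind. Because she places it wherever the tissue lies flattest, it may hit different hypothalamic nuclei in each mouse, or different proportions of CA1, CA3 and dentate gyrus. Responding neurons may never reach the tube.

At extraction, each punch should yield very roughly a few hundred nanograms of RNA. That is enough for arrays with suitable amplification, so low input is probably a minor source of noise. However, quality checks will pass intact RNA from the wrong nucleus, and confirming deletion does not show that the punches match anatomically.

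Those anatomical differences survive normalization and enter limma as residual variance. Neighbouring nuclei can differ severalfold in many transcripts, whereas changes after microRNA loss are often well under twofold. With three mice per group, doubling the standard deviation turns a t statistic of five into 2.5, which could shrink hundreds of discoveries to almost none, even at a 15% false discovery rate. Extra variation on that scale is quite plausible with these punches.

She could conclude that cortex responds, but not that the response is confined to cortex or strongest there. The same counts could arise from equal responses in all three regions. I would have her dissect the whole hippocampus and hypothalamus, or punch defined nuclei by landmarks. If the arrays are already done, she should compare residual variances and subregion markers, check whether the cortical genes shift in the same direction elsewhere, and test the treatment-by-region interaction allowing for unequal variances. Calling a region unresponsive would require narrow confidence intervals around small effects.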